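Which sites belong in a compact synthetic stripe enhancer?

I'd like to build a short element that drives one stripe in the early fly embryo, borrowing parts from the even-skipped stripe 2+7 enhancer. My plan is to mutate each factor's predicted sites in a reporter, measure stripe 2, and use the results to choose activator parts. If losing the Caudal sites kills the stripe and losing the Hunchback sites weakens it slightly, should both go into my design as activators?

Those readings arise in this enhancer because the sequences at the predicted Caudal sites stop Hunchback from repressing through its own sites. Mutate those sequences and Hunchback silences stripe 2. Mutate only the Hunchback sites and there is little repression to relieve, so the stripe just weakens slightly. Mutate both and it comes back. This is counter-repression, and your screen would enter a repressor's sites and their blocker in the parts list as two activators.

Before choosing parts, do the following.

1. For each set of sites whose loss abolishes the stripe, choose a candidate repressor that is present in the same cells and represses elsewhere. For the Caudal sites, use Hunchback.
2. Build the wild type, both single mutants and the double mutant.
3. Insert all four at the same genomic site and measure stripe 2 at the same stage.
4. Check whether the second mutation restores the lost stripe.
5. Check that it does not increase the stripe in the otherwise intact enhancer. Infer counter-repression only when both checks pass, because removing an ordinary repressor's sites can also rescue expression.
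6. If there is no rescue, list the sites as required. They could activate, or they could block a different repressor.

Record the stripe's borders too. The restored stripe 2 extends farther anteriorly than normal, and stripe 7 is still there, so the double mutant is not a finished single-stripe element.

You may wonder why those sequences block Hunchback. The molecular mechanism is unknown, and it isn't established that Caudal protein is responsible, since endogenous stripe 2 persists in caudal mutants. Your choice of parts needn't wait for that answer, because the comparison tests the DNA you will be borrowing. Where you keep the Hunchback sites, keep the native Caudal-site sequences with them, and test the assembled element in embryos.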